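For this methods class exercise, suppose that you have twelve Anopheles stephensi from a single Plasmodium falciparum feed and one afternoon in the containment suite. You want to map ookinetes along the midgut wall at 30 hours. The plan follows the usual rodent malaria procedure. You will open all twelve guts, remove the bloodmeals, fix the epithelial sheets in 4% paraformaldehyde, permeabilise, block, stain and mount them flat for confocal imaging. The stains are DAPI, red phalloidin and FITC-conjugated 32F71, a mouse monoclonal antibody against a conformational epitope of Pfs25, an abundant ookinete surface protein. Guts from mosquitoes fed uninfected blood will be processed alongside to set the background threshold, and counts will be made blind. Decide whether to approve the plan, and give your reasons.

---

Let's start with what has to be true for us to see anything. The antibody must still recognise Pfs25 after paraformaldehyde, and nothing here establishes that. The rodent procedure working with its own antibodies tells us little about this one.

Suppose the epitope doesn't survive. I know Pfs25 is held in shape by disulphide bonds, which formaldehyde leaves alone, so there is reason for optimism. But formaldehyde also modifies lysines and crosslinks neighbouring proteins, and a densely packed surface coat gives it plenty of opportunity. A monoclonal has only one epitope to lose, so abundance wouldn't save us. We would get lovely nuclei and actin with no parasites. The uninfected guts would look identical, and blind counting wouldn't help. Since falciparum infections are often light, we might even believe the zero.

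Could something else matter more? Thirty hours falls within the usual invasion period, so I wouldn't change the timing. Removing the bloodmeal loses luminal ookinetes, but we want those in the wall. Autofluorescence is reasonably covered by the uninfected guts. Fixation is the step that could irreversibly spoil all twelve specimens without telling us why.

Should we simply stain everything alive, then? That protects the epitope, but antibody may not reach ookinetes inside or beneath intact cells, which would bias the very map we want. I'd put fixation damage at less than even odds, too low to accept that bias automatically and too high to stake the whole feed on.

Fortunately, the discarded bloodmeals should contain test material. I'd open two or three mosquitoes first, pool their meals, and stain one portion unfixed and another after the planned fixation and permeabilisation. With a directly labelled antibody, that should take about an hour while the others wait, kept cool.

So I'd approve the plan only with that check first. If fixed parasites stain well, continue as written. If only unfixed ones stain, or neither portion is informative, label the remaining sheets before fixing, and describe the map as showing the ookinetes that antibody could reach.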